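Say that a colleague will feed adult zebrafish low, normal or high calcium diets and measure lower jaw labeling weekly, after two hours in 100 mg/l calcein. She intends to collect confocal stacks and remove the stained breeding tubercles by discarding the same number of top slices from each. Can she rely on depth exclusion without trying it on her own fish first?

No. Depth exclusion is the first thing to try, but she needs to see that it separates the layers in her images.

A summed projection contains F(t) = B(t) + C(t) + G(t), where B is bone label, C is tubercle cap label and G is background. Subtracting background and the first session leaves ΔB + ΔC. The second term does not cancel, because discs or rows of caps go dark unpredictably and become stainable again after 7–14 days. It could therefore pass for a dietary effect.

Caps lie above bone, so a stack can be divided at a boundary between them. The deeper part estimates B only if that boundary removes the caps and keeps the bone, which a fixed slice count cannot guarantee on a curved jaw.

She should stain a few fish per diet, view them from below and sideways, and compare values with and without glowing caps, restaining after two weeks if none glow. If caps matter, she should collect stacks at fixed settings and confirm the separation in orthogonal views. She should then set each stack's boundary individually, mask the epidermis before projecting, and report the background-subtracted mean of a landmark-defined bone region.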